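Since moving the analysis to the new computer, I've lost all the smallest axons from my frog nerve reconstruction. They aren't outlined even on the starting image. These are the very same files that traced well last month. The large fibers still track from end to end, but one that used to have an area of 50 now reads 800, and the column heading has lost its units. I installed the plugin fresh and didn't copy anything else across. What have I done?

You've almost certainly lost the spatial calibration, so areas are now in pixels. A 16-fold increase means 4 pixels per µm, assuming the old units were µm². That alone would let more objects pass an unchanged minimum size, so the fresh plugin has probably reset that cutoff too.

- Set the scale to 0.25 µm per pixel, confirming it against a scale bar or the metadata.
- Lower the minimum area to below your smallest axon, checking which units it expects (1 µm² is 16 pixels).

Rerun the starting image. That fiber should read 50 again, with the small axons outlined. If they're still missing, copy the old computer's plugin version and settings, especially smoothing and threshold.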